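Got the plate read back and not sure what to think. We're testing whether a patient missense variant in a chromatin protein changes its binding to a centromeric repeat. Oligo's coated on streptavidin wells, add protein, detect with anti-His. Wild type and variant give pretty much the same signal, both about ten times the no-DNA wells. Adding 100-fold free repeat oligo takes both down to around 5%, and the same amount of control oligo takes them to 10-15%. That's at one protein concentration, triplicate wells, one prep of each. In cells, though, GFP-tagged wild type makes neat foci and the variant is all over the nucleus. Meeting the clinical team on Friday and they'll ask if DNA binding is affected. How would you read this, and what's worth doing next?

I'd tell them that the variant still binds DNA in vitro, but altered affinity or specificity hasn't been excluded. One protein concentration may be saturating, and at 100-fold excess even a much weaker competitor can remove most of the signal, so both proteins could still strongly prefer the repeat. The lost foci are your stronger evidence of a defect.

1. Titrate both proteins from about 1 nM to 1 µM on lightly coated repeat and scrambled control wells, and compare apparent affinities. This is the key test, and worth trying before Friday.
2. At half-maximal binding, titrate both competitors from 1- to 100-fold.
3. Compare cells with similar GFP levels and blot for intact fusion, since overexpression or free GFP can hide foci.

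Confirm with second preps. If the curves still match, try each strand of the repeat separately and the duplex, in case your oligo isn't the preferred target and hides a defect. Then look at partner protein or histone binding.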